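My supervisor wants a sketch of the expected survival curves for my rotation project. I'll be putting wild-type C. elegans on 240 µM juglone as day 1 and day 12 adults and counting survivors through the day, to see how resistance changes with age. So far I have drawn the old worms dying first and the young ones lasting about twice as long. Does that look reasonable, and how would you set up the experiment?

I would draw three curves, with day 1 dropping first, day 12 next and day 3 last. Juglone resistance can increase over the first days of adulthood and only then decline. With just your two ages, you could end up concluding that aging makes worms tougher.

Label the sketch tentative and leave numbers off the time axis. This ordering comes from a single lab using FUdR-treated wild types, and others differ on whether resistance goes up or down after day 1. You need a pilot at your dose to learn the direction and size of the gap.

For the experiment itself:

1. Cover days 1, 3, 5, 8 and 12, and quote the loss relative to the best-surviving age. Cut back to day 3 versus old only if the pilot peaks there.
2. Time each cohort in hours from its last molt, because even one day matters early on.
3. Start the oldest cohort first so that all ages go onto the same freshly poured batch together. Count hourly, using twenty worms per age in each of three or more biological replicates.
4. Add a daily-scored assay on 2–4 mM paraquat and a 37°C plate assay, each with its own sketch. Paraquat may also peak on day 3, without the marked day 1 weakness. Heat should favor early adults over old ones.
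5. Block internal hatching with 25 µM FUdR from adulthood, and redo the early juglone and heat groups drug-free. The early juglone gain should appear either way, but FUdR can flatter heat survival.

Then line up the three rankings. If only juglone is reversed, limit your claim to juglone. It is tempting to blame faster feeding in young worms, and you can check pumping and dye entry, but juglone uptake itself is untested. Defenses may also really improve, since peroxide resistance can rise even with feeding impaired. Repeat the result before proposing a mechanism.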